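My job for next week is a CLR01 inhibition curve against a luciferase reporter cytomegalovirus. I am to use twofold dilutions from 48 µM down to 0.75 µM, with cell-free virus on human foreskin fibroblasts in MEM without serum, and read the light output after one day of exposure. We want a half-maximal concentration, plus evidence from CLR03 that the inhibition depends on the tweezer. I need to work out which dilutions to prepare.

The two series need different starting points. These fibroblasts tolerate CLR01 throughout my range, but CLR03 cuts their metabolic viability within 24 hours at anything over about 17 µM. That excludes it at 24 and 48 µM. A luminometer cannot tell me whether a well is dim from less infection or from struggling cells, and a dim control would shrink the apparent effect of CLR01.

That leaves 0.75, 1.5, 3, 6 and 12 µM, all under a working ceiling of 15 µM. They bracket the region near 2 µM where I expect CLR01 to halve infection, so they cover the informative part of the curve.

I also want identically treated wells for MTT and nuclear counts, since a normal infection signal can hide falling viability. CLR03 has to look like vehicle on both, and in luminescence. Cushioning the cells with serum is no shortcut, as 20% fetal calf serum abolishes CLR01's antiviral activity.

I will prepare seven CLR01 dilutions and five of CLR03, normalize to vehicle, and mark the top two points as having only a vehicle control.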